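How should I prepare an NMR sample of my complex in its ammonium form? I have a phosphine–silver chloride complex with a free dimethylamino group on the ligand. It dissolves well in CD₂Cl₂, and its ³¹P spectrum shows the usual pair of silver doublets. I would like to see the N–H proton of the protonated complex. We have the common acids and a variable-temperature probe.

Best answer: Add one equivalent of HCl (4 M in dioxane) at dry ice temperature. Chloride apparently binds silver, giving a soluble ammonium dichloroargentate zwitterion that keeps phosphorus coordinated. Triflic acid can give AgCl and phosphonium salt even cold, and HBF₄, though untested, probably would too.

Transfer cold and acquire at −70 °C. If the new ³¹P signal is featureless, warm to −60 °C, then −50 °C, but no further, since decomposition follows. This rests on one ligand, so check your own temperature window and look for an Ag–P doublet that survives proton decoupling.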